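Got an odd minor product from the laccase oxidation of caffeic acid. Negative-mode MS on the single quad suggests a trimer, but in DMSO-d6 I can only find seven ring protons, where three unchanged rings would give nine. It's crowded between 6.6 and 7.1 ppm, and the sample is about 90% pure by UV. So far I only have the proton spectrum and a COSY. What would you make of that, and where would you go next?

My best bet is a trimer in which two ring positions have been used in coupling. One biaryl bond would do that, as would two links from side chain to ring, and both are normal laccase chemistry. However, overlap and 10% impurity could easily hide two protons, so I wouldn't draw it yet. In the related salvianolic acids, individual C-H signals can also broaden out of sight in DMSO-d6. Yours may not do this, but check by adding a few microlitres of D2O and recounting.

Run an edited HSQC next to spread out the crowded region, and integrate against an isolated one-proton signal in a spectrum with a 10 second delay. Then sort the rings by coupling. An intact ring gives an 8 Hz doublet, a 2 Hz doublet and a doublet of doublets. Two meta doublets suggest substitution at position 5, and two singlets position 6. A doublet of doublets with only one visible partner means a proton is hidden.

Follow with HMBC, optimised for 8 Hz, to locate the links. Count the surviving 16 Hz alkene pairs too, and look between 4 and 6 ppm for dihydrobenzofuran or benzodioxane methines. Accurate mass will check for decarboxylation or further oxidation.

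If a ring remains incomplete, repeat HSQC and HMBC warm, since a broadened C-H may give no cross-peak at room temperature, or try methanol-d4 or acetone-d6 to shift the overlap. Broad or weak signals would suggest exchange or bound metal, possibly copper from the enzyme, so if warming fails, try an EDTA wash and desalting. Repurify if the deciding peaks could belong to the impurity.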